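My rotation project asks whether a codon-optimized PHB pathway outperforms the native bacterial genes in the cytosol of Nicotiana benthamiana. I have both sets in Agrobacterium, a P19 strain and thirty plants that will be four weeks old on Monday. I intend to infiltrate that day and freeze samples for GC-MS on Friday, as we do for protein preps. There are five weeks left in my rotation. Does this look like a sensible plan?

You have time for a 13-day experiment, and you should use it. Friday suits protein preps because expression is near its height, but the polymer lags far behind. Both gene sets could give nothing, telling you little about codon choice.

Assign ten plants to each gene set and ten to a control without the pathway. Count Monday as day 0, infiltrate equal mixtures of test and P19 strains at OD600 0.5, and draw around the wetted areas. On Saturday, day 5, go back into those areas on all thirty plants with newly prepared mixtures. Sample on the Sunday of the following week, day 13, freezing about 100 mg of weighed leaf per plant. Photograph any lesions rather than harvesting early as a precaution.

Your comparison is ready to interpret when the reference gene set gives quantifiable PHB above the control plants.

An earlier date or a single dose might suffice, but that has not been established. Test those options with extra plants if you want to shorten later runs.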